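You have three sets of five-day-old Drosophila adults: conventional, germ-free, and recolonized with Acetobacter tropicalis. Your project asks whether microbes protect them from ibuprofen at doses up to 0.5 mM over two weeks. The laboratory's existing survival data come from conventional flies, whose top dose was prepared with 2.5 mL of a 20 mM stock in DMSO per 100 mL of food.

**Can you keep this recipe if you add solvent-free vials?**

No. Its 2.5% DMSO may kill germ-free flies despite sparing conventional ones, mimicking microbial protection. Those vials would diagnose the damage without repairing it.

**What should you prepare instead?**

Use 0.25% for all three sets. The top stock becomes 0.5 mM ÷ 0.0025 = 200 mM, fully dissolved and added at 250 µL per 100 mL.

**Is that level certainly safe?**

No. Evidence is sparse, and even recolonized flies may suffer. Test vehicle against solvent-free food within each set, lowering DMSO further if survival drops.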